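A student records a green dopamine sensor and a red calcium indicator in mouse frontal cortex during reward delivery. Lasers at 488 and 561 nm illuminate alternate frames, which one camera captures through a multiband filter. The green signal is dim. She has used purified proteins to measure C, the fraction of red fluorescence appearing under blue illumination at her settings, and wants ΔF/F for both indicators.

**1. What would a hasty verdict get wrong?**

It might reject her red frames as contaminated by violet-excited green fluorescence. That happens when a phosphor-converted 565-nm LED's secondary peak, near 425 nm, escapes its excitation filter on a rig with multiband detection.

**2. Does she need the usual remedy, a 450-nm longpass?**

No. Her 561-nm laser has no such peak, so she can use the red frames as recorded.

**3. How should she proceed?**

She should calculate F488 − C × F561, because blue light still excites the red indicator, and then compute each channel's ΔF/F.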